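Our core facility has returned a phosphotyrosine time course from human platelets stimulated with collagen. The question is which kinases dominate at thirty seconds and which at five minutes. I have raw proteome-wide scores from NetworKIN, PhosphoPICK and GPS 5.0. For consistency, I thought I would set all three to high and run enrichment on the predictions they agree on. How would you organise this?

Give each predictor its own cutoff and its own enrichment run. Their labels are not equivalent, and they agree too poorly for a consensus to be useful.

Most importantly, tightening moves them in different directions. It separates kinases in NetworKIN and PhosphoPICK, whereas GPS tyrosine sets converge, even between distant families. That could hide a handover between your early and late kinases.

Limit the scores to known phosphotyrosines. At every tool's low, medium and high settings, calculate pairwise Jaccard indices (intersection over union) and record how many kinases have a partner at around 0.5 or higher. Choose the setting that minimises this number without sacrificing too many platelet sites. Begin with low (15%) for GPS, medium or high for PhosphoPICK, and high for NetworKIN, watching its heavy loss of phosphotyrosines.

Next, plot kinases per site at high stringency against how many databases list the site. A rise suggests study bias, though it cannot prove that bias causes the convergence.

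Finally, draw one time course for each group of kinases that remains inseparable.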